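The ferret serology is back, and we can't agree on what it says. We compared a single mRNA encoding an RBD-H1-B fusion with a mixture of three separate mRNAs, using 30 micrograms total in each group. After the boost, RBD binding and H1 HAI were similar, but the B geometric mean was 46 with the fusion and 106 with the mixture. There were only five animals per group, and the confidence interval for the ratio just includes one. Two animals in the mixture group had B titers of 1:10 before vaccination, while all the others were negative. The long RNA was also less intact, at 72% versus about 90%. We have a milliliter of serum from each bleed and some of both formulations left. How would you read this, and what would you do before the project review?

I'd read this as a possible loss of B immunogenicity from placing B last in the fusion, which this study can't confirm. The 2.3-fold gap is little more than one HAI dilution, and the interval allows both no difference and a substantial deficit. Five per group doesn't establish equivalence for RBD or H1 either.

Three explanations are worth considering:

- Domain order is my favorite because only B fell. In foldon-linked fusions, an upstream antigen can lower B HAI despite long linkers, while H1 tolerates being downstream. B may need a free N-terminus to fold and trimerize, but that's unproven, and the effect may differ with your strain, scaffold or species.
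- The two baseline positives may have been primed, although 1:10 can also be nonspecific inhibition. To explain the whole gap, they would need titers about eightfold above their groupmates, so look at the individual values first.
- Lower integrity may have reduced the effective dose. That should largely affect all three antigens, since broken RNA translates poorly, but match integrity next time.

Before the review, I'd do the following:

- Plot every animal at every bleed. A strong response after the first dose in those two would suggest priming. Keep all animals in the main analysis, and show the result without them as a sensitivity check.
- Repeat B HAI on all bleeds together, blinded and in duplicate, with fresh receptor-destroying enzyme treatment, red cell adsorption and matched, ether-split antigen.
- Test baseline sera by B HA and nucleoprotein ELISA, and final sera by microneutralization. Nucleoprotein antibodies would indicate previous infection. About 300 microliters per bleed should cover everything.
- Transfect cells with a dilution series of both formulations, rechecking integrity and encapsulation. Compare B with H1 using conformation-dependent antibodies, and blot for full-length fusion. Selectively low B implicates the design, while uniformly low expression suggests RNA quality or delivery.

At the review, I'd propose keeping the mixture as the lead while you build B-H1-RBD, with B directly after the signal peptide and foldons flanked by glycine-rich linkers between antigens. Compare all three responses with the current fusion and the mixture. If it still falls short, try B-H1 with RBD on a second mRNA. Resolving a twofold difference would take roughly 17 prescreened ferrets per group, assuming a standard deviation of one dilution, so do the bench work first.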